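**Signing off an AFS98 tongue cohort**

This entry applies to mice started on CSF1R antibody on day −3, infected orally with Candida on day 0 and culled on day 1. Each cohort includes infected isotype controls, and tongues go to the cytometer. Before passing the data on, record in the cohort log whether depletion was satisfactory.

1. Digest with trypsin, collagenase IV and DNase I, because intraepithelial cells are otherwise easily missed.
2. Classify live CD45⁺CD11c⁺MHCII⁺ events using Langerin and CD11b. CD64, a macrophage marker elsewhere, also labels tongue Langerin⁺ dendritic cells.
3. Log bead-based counts, listing Ly6C⁺CCR2⁺ monocytes separately, since recruitment can disguise resident losses.
4. Pass the cohort if Langerin⁺ cells are largely absent relative to infected controls. Near-normal Langerin⁻ macrophage-like counts are expected, whatever happens in other organs.
5. Check epithelial sheets where possible, because this pattern is only lightly documented.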